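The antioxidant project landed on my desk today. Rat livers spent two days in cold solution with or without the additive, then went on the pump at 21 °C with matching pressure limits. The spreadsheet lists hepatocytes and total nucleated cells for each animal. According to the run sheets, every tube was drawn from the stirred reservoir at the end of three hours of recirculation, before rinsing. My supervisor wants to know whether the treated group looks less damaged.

Could a low hepatocyte percentage be hiding worse damage? It could in first-effluent samples, since severely injured livers release their intact hepatocytes only later. These tubes, however, hold what built up across all three hours, so that delayed release is included.

I can do the straightforward comparison. I will divide hepatocytes by nucleated cells for each liver, multiply by 100, and compare the groups, keeping raw counts in view. A lower share with the additive suggests protection. Because the measure is only lightly validated, I will see whether bile output agrees.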